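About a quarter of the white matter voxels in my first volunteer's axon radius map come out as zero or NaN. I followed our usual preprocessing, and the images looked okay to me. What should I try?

Most likely the fit is hitting its lower bound. Axons attenuate the signal so little that noise can push the estimated perpendicular diffusivity negative, giving a zero or NaN radius even when the images look fine.

Overlay the failed voxels on the highest-b direction-averaged image. If they cluster where signal is weak, suspect the Rician noise floor, which flattens the decay. Refit with a Rician correction, using a noise map estimated from the raw data, or use real-valued data if you saved the phase. Ordinary magnitude denoising leaves that floor in place.

Failures along tissue edges point instead to masking or misalignment between shells, so check registration and erode the mask by a voxel. If they're everywhere, check for NaNs in the inputs, wrong units or pulse timings, and scaling differences between separately acquired shells. Normalize each series to its own b=0 images.

As a quick test, average the corrected signal over a callosal region and fit that. An effective radius of around 2 to 3 µm suggests the voxels are simply noisy, and regional fits are your fallback. Don't just average the surviving radii, because that biases the result upward. If your gradients only reach 40 to 80 mT/m, most axons are below the resolution limit, and preprocessing won't recover them.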